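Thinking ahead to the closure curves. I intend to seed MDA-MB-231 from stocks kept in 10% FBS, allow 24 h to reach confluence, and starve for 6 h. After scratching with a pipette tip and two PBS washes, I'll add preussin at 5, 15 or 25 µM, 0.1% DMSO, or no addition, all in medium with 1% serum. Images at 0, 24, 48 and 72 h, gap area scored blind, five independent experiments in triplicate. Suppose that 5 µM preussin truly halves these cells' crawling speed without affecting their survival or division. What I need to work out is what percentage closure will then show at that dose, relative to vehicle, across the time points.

I first wonder what the low serum does besides restraining division. After six hours of starvation and three days in 1% FBS, the cells will probably crawl more slowly than in full medium. But MDA-MB-231 cells generally remain motile under these conditions, and every group gets the same treatment. Serum shortage would have to nearly stop the controls, or make them detach, to spoil the comparison, and I think that unlikely. Less serum could also leave more preussin unbound, but I am already given that this dose spares survival and division.

Then I go through the handling. The tip removes some deposited matrix along with the cells, and PBS can loosen the edges, but two brief washes should affect all wells alike. DMSO at 0.1% should do very little, and the no-addition wells check that. Residual division is more relevant, because it helps fill the gap equally in both groups. If it supplied a fifth of control closure, halving migration would give about 60% of control. Low serum should keep that contribution modest, especially early.

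The remaining limit is that closure stops at 100%. As a rough illustration, a 700 µm gap with each edge advancing 5 µm per hour would be 34%, 69% and 100% closed at 24, 48 and 72 hours. At half that speed, I get 17%, 34% and 51%. Faster controls would finish sooner, letting treated wells catch up on the graph with no loss of drug effect.

So I expect clearly reduced closure at 5 µM, roughly 50 to 60% of vehicle at 24 hours and for as long as the vehicle gap remains substantially open. The ratio may drift upward later, particularly at 72 hours if the controls have already closed. I would estimate the effect from the slopes before that plateau.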